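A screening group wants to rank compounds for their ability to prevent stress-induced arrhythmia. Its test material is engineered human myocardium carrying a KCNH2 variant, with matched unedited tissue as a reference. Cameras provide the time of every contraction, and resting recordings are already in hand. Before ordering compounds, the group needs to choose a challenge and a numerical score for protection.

The customary challenge is bath isoprenaline, but it omits a possible source of the disease.

Beat times arise from a chain: neurons fire, terminals release norepinephrine and co-transmitters, and muscle responds. KCNH2 variants can make the first link hyperactive. Isoprenaline enters at the last and can regularize beating, leaving nothing to rescue. Four requirements follow.

First, the tissue must contain variant-carrying sympathetic neurons. Differentiate 250,000 iPSCs in 50 µL of 1 mg/mL collagen, using Neurobasal-A, B27, N2 and ascorbate with these additions.

| Days | Additions |
|---|---|
| 0–5 | 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021, 10 µM DAPT |
| 3–10 | 100 nM retinoic acid |
| 3–15 | 10 ng/mL BMP4 |
| 10–15 | 10 ng/mL FGF2 |
| 10–28 | 5 ng/mL TGFβ1 |
| 15–28 | 2.5 µM DAPT |

Verify PHOX2B, TH and DBH. Fuse day-40 organoids to four-week rings (80:20 cardiomyocytes to fibroblasts) for six weeks in 1:1 neural and cardiac media. Build fully mutant tissues, fully control tissues, and healthy muscle with mutant neurons.

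Second, those neurons must fire. Record baseline at the calcium level giving half-maximal contraction, then apply 30 µM nicotine under 100 nM atropine, which blocks input from accompanying cholinergic neurons. Coupled controls accelerate, and propranolol reverses this. Budget for about a third not responding, and report them.

Third, a transient response demands an early score. For the n intervals in the first 30 seconds, calculate SD = √[Σ(interval − mean)²/(n − 1)]. Compare its change from baseline across genotypes and treatments. Smooth acceleration also raises SD, so inspect traces.

Fourth, apparent protection needs controls. Repeat nicotine without drug to detect desensitization, challenge nerve-free mutant muscle, and run 1 µM isoprenaline separately. Benchmark against 1 µM propranolol, which may leave irregularity intact, and 50 µM mexiletine, a supraclinical dose affecting both cell types. Confirm suspected afterdepolarizations electrically.

Support comes from one genetic background, so establish the response in your line before ranking anything.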